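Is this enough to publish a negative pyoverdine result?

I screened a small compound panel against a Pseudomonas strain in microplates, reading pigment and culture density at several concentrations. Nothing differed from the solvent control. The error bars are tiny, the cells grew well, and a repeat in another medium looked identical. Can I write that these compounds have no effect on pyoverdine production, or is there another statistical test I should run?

You can write that you detected no effect in microplate cultures. If that is all you need, stop there. A broader claim takes a different vessel, because no statistical test can uncover a limitation shared by every sample. Wells can run short of oxygen despite shaking, and controls that make little pigment may leave inhibition invisible.

1. Most importantly, repeat the panel in Erlenmeyer flasks filled to a tenth of capacity and shaken near 180 rpm. Use one of your media and each compound's top screened dose that permits normal growth.
2. Set up otherwise identical plates that day. Give each format solvent controls and three or more biological replicates.
3. Sample at equivalent growth phases, correct the supernatant signal with compound-only blanks, and normalize to density.
4. Within each format, find R = treated/control and its confidence interval. Percent reduction is 100 × (1 − R).

Claim no substantial effect under those conditions only when both intervals exclude a meaningful change. If only flasks respond, publish both outcomes and do your dose responses in flasks. There is little evidence on how common such misses are, so your own comparison has to decide.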